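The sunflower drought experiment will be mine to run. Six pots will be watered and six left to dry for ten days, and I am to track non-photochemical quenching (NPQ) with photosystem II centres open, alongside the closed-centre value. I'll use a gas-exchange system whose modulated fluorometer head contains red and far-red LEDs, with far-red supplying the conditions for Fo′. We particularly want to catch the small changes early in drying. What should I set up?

Normally I would compare Fo directly with Fo′, but that trusts the measuring beam to hold steady when far-red comes on. A built-in source can raise it slightly, which enlarges Fo′ and shrinks calculated NPQ. Weak early quenching would suffer most, so I need to find out whether this head does it.

Before any leaves go in, I'll put an inert fluorescent standard in the chamber and cycle far-red several times at the experiment's settings. I'll repeat that with a non-fluorescent blank. Two unchanging traces will mean I can omit the correction.

If either trace steps, I'll see whether simple rescaling is enough. I subtract the matching blank value from each reading, work out the standard's on/off ratio from what remains, and divide everything recorded under far-red by that ratio. To earn a place in my analysis, this has to abolish the step on another standard with a different brightness.

For the plants, I'll take Fo and Fm after a full night of darkness. A reasonable sequence is then ten minutes at each red intensity, from 25 up to 1,135 µmol m⁻² s⁻¹, reading Fo′ under far-red in a ten-second interruption after each. Once centres have reopened, I record F′, then Fm′ in a one-second flash at 8,000 µmol m⁻² s⁻¹. After any rescaling, I can handle photosystem I by deducting a fixed estimate throughout. Open-centre NPQ is (Fo/Fo′ − 1) × Fm/Fo, and closed-centre NPQ is Fm/Fm′ − 1.

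I shouldn't demand that they coincide. Wild-type Arabidopsis keeps an open value about a third lower after correction, but that varies with genotype, so sunflower needs its own measurement. To look for relaxation during reopening, I'll regress Fm/F′ − 1 on Fm/Fm′ − 1, using pairs under a second apart with centres nearly fully and equally open beforehand. The intercept should approach Fm/Fo − 1, and a slope matching the direct open/closed ratio would argue against relaxation. It would not validate the rescaling, which feeds both estimates.

I'll run the standards and blank before we stop watering.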